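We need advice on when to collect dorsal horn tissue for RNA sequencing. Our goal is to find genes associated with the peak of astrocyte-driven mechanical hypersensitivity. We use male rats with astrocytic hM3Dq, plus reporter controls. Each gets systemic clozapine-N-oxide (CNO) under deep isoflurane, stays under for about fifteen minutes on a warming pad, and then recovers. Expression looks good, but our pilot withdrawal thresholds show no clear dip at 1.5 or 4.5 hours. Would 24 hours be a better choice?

The direction of the synaptic change appears to be set by sensory input in the first minutes of astrocyte activation. With touch and movement, nociceptive synapses strengthen, and without them they weaken. Your rats spend those minutes motionless, so I would expect thresholds near baseline at 24 hours too. Sequencing them could yield real expression differences that you would wrongly attribute to hypersensitivity.

Fix the dosing before choosing a time. Inject habituated rats intraperitoneally while awake, release them immediately, and record activity for at least 15 minutes. Run a small group on your present protocol alongside them, with reporter rats receiving CNO in both conditions.

Test at 1.5, 4.5, 24 and 48 hours. At each time, subtract the mean change from baseline in reporter rats from that in hM3Dq rats. Collect tissue from a new awake-dosed cohort at the time when this difference is most negative.

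Anesthetized rats cannot serve as unactivated controls, since their astrocytes still respond. Nor can they isolate the role of touch, because anesthetic action differs too.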